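Whatever we do to make a sample measurable can also remove its most vulnerable parts. Take cysts of the parasite Toxoplasma. Detergent admits staining antibodies, but continuous exposure pulls a protein off the edge of old cysts more readily than young ones. You see an apparent change with age, although every coverslip was treated alike.

Or take macrophages, which stick hard to plastic. Release them by lengthy warm digestion and their surface marker CD11b stains more faintly, probably because the enzymes clip it. In each case, the experimenter's subtraction gets attributed to the cells.

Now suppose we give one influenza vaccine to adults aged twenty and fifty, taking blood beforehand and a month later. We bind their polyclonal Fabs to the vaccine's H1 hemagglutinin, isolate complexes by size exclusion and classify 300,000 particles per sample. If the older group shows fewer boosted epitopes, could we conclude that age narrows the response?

Notice that we are comparing groups after a treatment they may withstand differently. Where one group's attachments are weaker, it loses more. Our column is the detergent, and our easily removed material is antibody primed by long-vanished strains. Those Fabs may hold today's hemagglutinin so briefly that they probably leave before staining. We could blame ageing for a difference in infection history.

What the analogies cannot tell you is that such recalled antibodies can reappear on an older antigen. That rests on little evidence, so test it here. Add H1 proteins resembling each group's childhood strains, and map every early and late sample on each protein separately, including the vaccine's. Keep the delay before staining constant. Compare time points within an antigen, and combine the boosted sites across antigens before you compare ages.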